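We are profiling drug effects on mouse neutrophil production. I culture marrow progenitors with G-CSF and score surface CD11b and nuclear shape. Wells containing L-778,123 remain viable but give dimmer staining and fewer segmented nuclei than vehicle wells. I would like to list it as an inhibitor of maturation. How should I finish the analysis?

Check gene induction before listing it. In ATRA-treated human HL60 cells, continuous L-778,123 lowers surface CD11b and prevents lobulation while the granulocytic program carries on. Your two scores could be misleading you together. The evidence covers only that line, so test it in your progenitors.

Grow cells with and without drug under both maintenance and differentiation conditions. At your normal endpoint, quantify Itgam, Itgb2 and Jaml by RT-qPCR, first confirming that they rise in your differentiating controls. Using a stable reference, calculate 2^(−ΔΔCt), where ΔΔCt is the sample's target-minus-reference Ct less that of untreated maintenance cells. A normal induction pattern, well above both maintenance groups, argues that the program continues. Failed induction in viable cells supports a block.

Alongside this, wash drug and vehicle wells at 24 hours and replace the G-CSF. Measure surface CD11b and respiratory burst at the endpoint. In HL60, both develop after washout although nuclei stay unlobulated, so do not require segmentation as proof of recovery.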